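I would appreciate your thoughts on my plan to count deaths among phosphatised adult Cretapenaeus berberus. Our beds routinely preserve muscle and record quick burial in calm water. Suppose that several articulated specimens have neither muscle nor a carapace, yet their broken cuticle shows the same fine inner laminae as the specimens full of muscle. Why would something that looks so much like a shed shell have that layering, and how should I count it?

Most people would first reclassify those specimens as carcasses, following the lobster criterion. However, moults of this prawn can retain lamination, including the fine inner laminae, so that risks adding false deaths.

The reason is unsettled. These prawns may have resorbed less cuticle before moulting than lobsters, or partial loss of the innermost laminae may escape notice on fractures.

Sorting by muscle is workable in your beds, though of unmeasured accuracy. Count muscle-bearing bodies as carcasses, leave lamination-only pieces unassigned, and record your empty, articulated specimens without carapaces as probable moults.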